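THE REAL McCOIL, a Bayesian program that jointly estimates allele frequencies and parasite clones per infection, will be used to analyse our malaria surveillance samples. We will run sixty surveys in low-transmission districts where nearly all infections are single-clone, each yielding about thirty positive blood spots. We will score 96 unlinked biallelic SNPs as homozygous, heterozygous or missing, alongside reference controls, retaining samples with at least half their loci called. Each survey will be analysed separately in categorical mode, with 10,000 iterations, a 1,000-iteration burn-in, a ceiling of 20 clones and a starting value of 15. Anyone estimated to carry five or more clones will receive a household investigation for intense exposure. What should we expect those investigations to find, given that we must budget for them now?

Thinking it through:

A real five-clone infection should be conspicuous. At a locus with allele frequencies of 0.3 and 0.7, five unrelated clones all match only about 17 percent of the time, so roughly 83 percent of such loci would be heterozygous. A few percent of miscalls cannot imitate that. Missing data should not either, since even 48 informative loci readily separate one clone from five.

Thirty samples give rough allele frequencies, with a standard error near 0.09 at worst. That alone would hardly turn a homozygous sample into five clones. The difficulty is that frequencies and clone numbers are estimated together, starting from 15 clones when the truth is nearly always one.

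At that starting point, the sampler can explain abundant homozygous calls by pushing frequencies toward the extremes. With a major allele frequency of 0.97, fifteen clones all carry that allele about 63 percent of the time. Homozygous calls for the other allele can then be absorbed as miscalled heterozygotes. This fits much worse than the single-clone explanation, but escaping it may be slow. Lowering one person's count toward two makes those supposed hidden heterozygotes less probable, while restoring realistic frequencies makes everyone's homozygous calls less probable. Small steps in either direction tend to be rejected, so inflated counts could outlast the burn-in and even look stable. Sixty separate runs offer sixty chances for this, and reference controls check only the genotyping. One stuck run could flag most of its thirty participants.

The likeliest forecast is that investigations will mostly find ordinary exposure, with flags clustered in surveys whose fits failed. It is fairly likely that false flags would outnumber real ones, though how many runs will stick is uncertain. Budget for only a small number of visits, and release that money after rerunning each survey with longer chains started at one clone and confirming that each flagged sample has extensive heterozygosity. A nearly homozygous sample should not send a team to anyone's home.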